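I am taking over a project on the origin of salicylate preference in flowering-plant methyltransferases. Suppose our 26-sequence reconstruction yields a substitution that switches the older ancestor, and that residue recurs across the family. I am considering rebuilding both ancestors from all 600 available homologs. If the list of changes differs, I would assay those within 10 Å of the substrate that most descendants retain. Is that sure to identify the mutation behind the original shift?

No, it is a workable approach, but the new list will still be an inference, and no number of sequences is known to be safe.

Without it, though, I could publish the wrong history. In these enzymes, a substitution can reproduce the shift yet leave its branch in a denser reconstruction that shows the same shift. Sparse sampling probably merges later gains, although alignment, tree or model differences might be responsible.

So I will run all 600 through the unchanged pipeline, read the site's posterior probabilities at both nodes and count origins. I will compare the original 26, a few random subsets, and another plausible tree or model.

If the substitution moves, I will start on the nearby, conserved replacements. Such sites have larger average effects in this family, but mostly because of one replacement. The filter says nothing about timing and could miss distant contributors, so I will widen the search if needed.

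I will call a replacement a likely historical cause only if it produces the shift and holds the branch with one origin. One that works but moves later is only sufficient, and if its placement wavers, I will also report its timing as unresolved.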